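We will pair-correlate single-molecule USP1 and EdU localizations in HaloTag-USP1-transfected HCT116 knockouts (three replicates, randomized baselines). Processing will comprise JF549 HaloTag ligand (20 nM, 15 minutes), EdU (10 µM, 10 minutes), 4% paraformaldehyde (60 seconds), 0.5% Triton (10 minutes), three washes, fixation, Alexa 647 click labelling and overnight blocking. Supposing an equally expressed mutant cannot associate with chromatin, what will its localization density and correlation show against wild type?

I expect the Halo ligand to label both proteins equally in living cells, so any difference in density depends on what survives extraction. Chromatin-bound USP1 should remain after Triton, while a freely diffusing mutant should leave.

The step that makes me pause is the paraformaldehyde before the detergent. Could it fix the soluble mutant in place? Formaldehyde enters cells quickly, but anchoring a free protein requires an initial reaction followed by a crosslink to something immobile, and this builds up over minutes. To erase the difference, 60 seconds would have to trap most of the soluble pool against ten minutes of Triton and three washes. I think partial retention is much likelier, with the brief exposure preferentially stabilizing molecules already on chromatin. That would raise the mutant's background and narrow the contrast without removing it. Nuclear HaloTag alone, processed identically, would show this floor.

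I also wonder whether lower density would itself lower the correlation. A properly normalized pair correlation accounts for density, so losing molecules at random makes it noisier without systematically reducing its amplitude. The mutant should lose correlation because its remaining molecules have no preference for nascent DNA. Shared exclusion from nucleoli could leave a weak, broad correlation above a randomized baseline, but that should not resemble short-range enrichment at replication sites.

I therefore expect the mutant to show markedly lower nuclear localization density than wild type despite equal expression, with some residual signal, and a USP1–EdU correlation at or near the randomized baseline. In EdU-positive nuclei, wild type should retain more localizations and show a short-range correlation above baseline. The density will describe USP1 that resists extraction, so the mutant's low value will reflect its failure to bind.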